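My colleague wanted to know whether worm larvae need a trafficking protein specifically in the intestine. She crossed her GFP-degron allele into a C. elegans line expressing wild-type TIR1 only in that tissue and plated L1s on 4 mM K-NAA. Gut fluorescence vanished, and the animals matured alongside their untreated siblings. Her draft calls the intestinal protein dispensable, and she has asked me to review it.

Every treated plate contained the same auxin. IAA can arrest larvae that grow up on K-NAA, and a dark intestine cannot tell you which compound will give the stronger phenotype. Neither wins consistently. Before accepting this negative, she should grow the strain and its TIR1-only parent on four separate media: 4 mM IAA, matched ethanol, 4 mM K-NAA and plain agar. Repeatable arrest with either compound, alongside healthy controls, establishes a requirement. She can write "no requirement detected" only if both deplete the intestinal protein and leave development normal.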